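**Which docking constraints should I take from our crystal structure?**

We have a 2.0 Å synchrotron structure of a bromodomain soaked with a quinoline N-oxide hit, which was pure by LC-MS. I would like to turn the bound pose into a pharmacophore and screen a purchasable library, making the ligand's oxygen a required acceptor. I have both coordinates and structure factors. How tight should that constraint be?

**Accepted answer**

Verify the oxygen's position before choosing a tolerance. In these compounds it can migrate onto carbon, probably giving the 2-quinolone. That displaces your acceptor by roughly 2.6 Å and makes the nitrogen a donor. X-rays are the suspected cause, although support is limited and the rate unknown. Your LC-MS says nothing about the exposed crystal, and a respectable overall fit can hide the error.

Strip out the ligand and pocket waters and run a simulated-annealing omit map. Place the rings using their shape and substituents, eliminate the flipped alternative, then look for where the oxygen protrudes. Also inspect the current difference map. A hole on oxygen suggests loss, but a hole plus a peak 1.2–1.4 Å off the next carbon suggests migration. If you see that, refine each isomer the same way with its own dictionary. Judge by local residuals, oxygen B-factors relative to the ring and hydrogen bonding, since R-free won't discriminate.

If the oxygen is on nitrogen, use your constraint. If it moved, deposit the product, disclose what you soaked, and don't attribute the hit's activity to those contacts. If you can't tell, keep the N-oxide, note the doubt and make the constraint optional.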